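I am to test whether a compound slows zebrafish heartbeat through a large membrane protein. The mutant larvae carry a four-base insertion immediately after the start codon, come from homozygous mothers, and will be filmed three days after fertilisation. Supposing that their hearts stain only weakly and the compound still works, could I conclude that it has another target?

Maternally supplied wild-type protein is the obvious worry, but homozygous mothers have none to give. What bothers me is treating a tiny lesion as total absence, since a sensitive response can run on leftovers. In yeast, a potent enzyme can inhibit growth with its gene switched off, probably because the switch leaks. If my insertion leaks, the compound could act on the remainder, and I would chase a nonexistent second target.

In mammals, such frameshifts can leave up to roughly a tenth of the protein, probably from a later start, even when discovery mass spectrometry sees nothing. In fish I can only suspect this. I will treat the staining as possibly real, obtain an independent gene deletion, verify that its transcript is absent, and stain it beside mutant and wild type. Any excess in the mutant would indicate surviving protein, so my claim must wait for the compound's effect in the deletion.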